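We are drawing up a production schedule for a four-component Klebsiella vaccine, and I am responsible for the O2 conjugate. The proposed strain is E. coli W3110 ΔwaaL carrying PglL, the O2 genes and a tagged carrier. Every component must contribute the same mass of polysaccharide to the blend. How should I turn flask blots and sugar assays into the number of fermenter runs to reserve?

Settle the host before extrapolating, or you may reserve capacity to make mostly unglycosylated protein. Your strain still carries wbbH-wbbL, native O-antigen genes that suppress O2 attachment by PglL. Taking them out can move conversion from about one carrier molecule in ten to nine in ten. Don't automatically alter the hosts for the other components, as some systems perform well with just waaL missing.

Run induced whole-cell lysate next to a transferase-negative sample on an unsaturated anti-tag Western. Conversion is ladder intensity divided by ladder plus unmodified carrier intensity. If most is converted, stay with that host. If conversion is low, establish that O2 is being made, then delete wbbH through wbbL using lambda Red. Compare both strains for conversion and purified conjugate sugar per litre.

Ninefold better conversion need not mean ninefold more product, and the advantage remains unproven in fermenters. Take the better strain through a pilot fermentation, divide your required O2 mass by the recovery per run that it supports, and round up to get your booking.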